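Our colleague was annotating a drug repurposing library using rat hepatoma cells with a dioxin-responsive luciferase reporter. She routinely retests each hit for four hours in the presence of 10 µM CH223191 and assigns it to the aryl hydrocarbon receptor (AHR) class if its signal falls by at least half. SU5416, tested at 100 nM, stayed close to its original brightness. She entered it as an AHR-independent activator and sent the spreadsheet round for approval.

That entry should be changed to "weakly inhibited by CH223191, receptor test pending." Her rule assumes that the antagonist works equally well against all AHR ligands, which it does not. SU5416 binds the receptor tightly and depends on it, yet ordinarily retains most of its activity under these conditions. Having a hundred times more antagonist does not account for either potency or ligand selectivity.

Support for this behaviour is thin and not all laboratories see it, so she should examine it in the rat line. She needs an antagonist titration against SU5416 and against 1 nM TCDD, followed by SU5416 curves with and without 10 µM antagonist that extend below the EC50. Inhibition confined to low doses would suggest that 100 nM outcompetes the blocker. Little shift at any dose, with TCDD inhibited, would suggest selectivity. If TCDD also escapes, the assay needs troubleshooting.

The classification itself should come from comparing AHR-deficient and wild-type cells, backed by ARNT-deficient cells or competitive binding. Other hits that failed her rule deserve the same second look.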